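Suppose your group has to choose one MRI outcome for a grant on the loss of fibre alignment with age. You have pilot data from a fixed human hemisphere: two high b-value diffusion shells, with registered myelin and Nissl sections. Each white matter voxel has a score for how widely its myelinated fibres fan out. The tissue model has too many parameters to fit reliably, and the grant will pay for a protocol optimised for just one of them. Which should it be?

That choice depends on which parameter tracks fanning, so regress the signal on all the stain metrics together. Fanned regions tend to have less myelin. Fanning and axon loss both lower anisotropy, and differ mainly in that axon loss shifts the spherical mean. Regress on fanning alone and you inherit that small shift, so you could confidently build your protocol around extra-axonal space.

Take each shell's l=0 and l=2 invariants as Y. Fit Y = Xβ with an intercept and centred area fraction and dispersion from both stains. Multiply the myelin dispersion slope by that metric's 0.1th to 99.9th percentile range to get Δy, and bootstrap voxels for its covariance C.

Next, simulate about 20,000 plausible tissues to learn the mean μ and covariance Σ of the signal derivative for each parameter or fraction swap at your baseline. Score Δy ~ N(aμ, a²Σ + C), integrate over signed change size a, and normalise.

The evidence for this approach is thin. Before writing the grant, check that the winning pattern actually matches yours. Pure dispersion leaves every shell's mean unchanged.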